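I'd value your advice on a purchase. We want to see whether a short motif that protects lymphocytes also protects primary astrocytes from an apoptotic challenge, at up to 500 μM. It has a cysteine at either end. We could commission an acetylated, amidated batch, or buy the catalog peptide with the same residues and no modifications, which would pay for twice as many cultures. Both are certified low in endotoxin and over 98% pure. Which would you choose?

With glia most people think first of endotoxin, but both products are certified on that score. What needs examining is the idea that these are one reagent at two prices. A shared core doesn't guarantee shared behavior, especially in a molecule so small that its end groups sit right beside the reactive parts. Evidence earned by one version can't simply be credited to another.

Here the reactive parts are the cysteines, and the catalog product leaves the ends beside them free. In lymphocytes, that can turn a protective peptide into a severely damaging one, possibly through metal-catalyzed peroxide production. The support is slim, and whether astrocytes suffer likewise is an open question. If they do, your extra cultures would give a precise measure of harm, and you might abandon a motif that works when capped.

Commission the acetylated, amidated batch, with controls to match, and verify its termini against the lymphocyte paper's methods. Treat the catalog form as likely to be toxic at high doses until tested. Before any challenge, titrate peptide alone from about 10 to 600 μM in your astrocyte medium, at the planned density and exposure time. A small vial of the catalog form run alongside should settle the suspicion. Then test protection with the capped peptide at doses sparing roughly 90% of viability or more, including the low ones, since effective doses vary between cell types.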